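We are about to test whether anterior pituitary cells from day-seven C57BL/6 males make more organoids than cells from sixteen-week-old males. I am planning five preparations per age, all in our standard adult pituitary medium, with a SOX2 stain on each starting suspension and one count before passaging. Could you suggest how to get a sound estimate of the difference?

Add a second medium, because yours costs the pups organoids while making no detectable difference to adults. You would underestimate their advantage.

Put half of each preparation in your complete medium. Give the other half supplemented serum-free base with only RSPO1 at 200 ng/ml, EGF at 50 ng/ml, SB202190 at 10 µM and cholera toxin at 100 ng/ml. Keep plating and counting identical. Why the extras hurt is unresolved, but that does not alter the design. Publish both sets of yields, per total and per SOX2-positive cell plated, and take your main estimate from the reduced medium.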